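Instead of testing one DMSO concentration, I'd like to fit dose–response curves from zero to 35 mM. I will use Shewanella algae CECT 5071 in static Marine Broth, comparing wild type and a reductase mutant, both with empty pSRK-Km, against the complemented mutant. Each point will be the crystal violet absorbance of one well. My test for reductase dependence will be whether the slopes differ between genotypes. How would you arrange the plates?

Fitting curves to vector-matched totals is standard, but it leaves you with a masked signal. In your system, empty pSRK-Km raises baseline biofilm enough to hide the roughly twofold response to 35 mM DMSO. Adding lower doses doesn't remove that background, so indistinguishable slopes would not show that the reductase is irrelevant.

Give plasmid-free wild type and mutant their own full dose series, including zero, beside the three plasmid strains. Sacrifice intermediate doses if you need the space. This pair reveals the response whatever causes the masking, although it won't repair the complementation comparison.

Grow 200 µl cultures in strip plates at 30 °C for 24 h and stain with 0.2% (w/v) crystal violet. Photograph bottoms and rings separately at each dose. By eye, DMSO builds biofilm on the bottom, while plasmid carriers make a heavy ring that probably swamps it in the total. Then dissolve in 30% (v/v) acetic acid and read OD590.

Fit the two pairs separately, and make the plasmid-free slope comparison your test of reductase dependence.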